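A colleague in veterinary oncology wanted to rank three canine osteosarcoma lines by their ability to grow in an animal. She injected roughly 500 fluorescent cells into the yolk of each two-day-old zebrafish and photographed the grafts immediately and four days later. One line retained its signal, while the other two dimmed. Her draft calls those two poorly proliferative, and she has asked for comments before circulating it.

Ranking lines by their first and last photographs is common, but it treats persistence in yolk as the ability to proliferate. A dim graft might have faded steadily or expanded before being cleared. It might also have grown well at another site.

I would withhold the ranking and inject each line into either the yolk or the perivitelline space, keeping cell number and temperature matched. Experience with yolk is inconsistent across labs, and mouse melanoma timing may not apply to dog cells, so she needs to check each line directly.

She should photograph the larvae every day, noting their age and the time since injection. For burden B, she should multiply area by mean fluorescence, add up all deposits, and verify proportionality against known cell numbers. Where the pilot shows a peak, she should fix that day for the repeat and report B(peak)/B(0) and B(final)/B(peak) separately. Where it shows none, B(final)/B(0) is sufficient.

If a tolerated dose of dexamethasone prevents a fall seen with vehicle, host rejection becomes more plausible, although the drug's broad effects leave the mechanism open.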